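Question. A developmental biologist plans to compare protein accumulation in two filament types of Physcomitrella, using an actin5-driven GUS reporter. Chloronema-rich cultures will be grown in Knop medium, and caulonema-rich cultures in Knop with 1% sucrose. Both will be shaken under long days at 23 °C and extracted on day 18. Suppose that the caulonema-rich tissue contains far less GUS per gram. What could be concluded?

Model answer. The cell state under study is obtained through a single treatment. Whenever that is so, the treatment's other effects are inseparable from those of the state, and may be wrongly attributed to it.

Here the state is caulonema and the treatment is sucrose. In illuminated cultures, 1% sucrose or glucose can eliminate most actin5-driven product over two to three weeks, by an unknown mechanism. Auxin also induces caulonema, yet raises product. The result would therefore show that the sucrose medium lowers GUS, without showing that caulonema is inherently unproductive.

The biologist should grow the moss without sugar and test auxin directly, comparing untreated cultures with cultures given 10 µM 1-naphthaleneacetic acid. At least three replicates of each should be sampled through day 18, with filament type, biomass and GUS recorded separately. Any difference should be reported as an effect of the treatment.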